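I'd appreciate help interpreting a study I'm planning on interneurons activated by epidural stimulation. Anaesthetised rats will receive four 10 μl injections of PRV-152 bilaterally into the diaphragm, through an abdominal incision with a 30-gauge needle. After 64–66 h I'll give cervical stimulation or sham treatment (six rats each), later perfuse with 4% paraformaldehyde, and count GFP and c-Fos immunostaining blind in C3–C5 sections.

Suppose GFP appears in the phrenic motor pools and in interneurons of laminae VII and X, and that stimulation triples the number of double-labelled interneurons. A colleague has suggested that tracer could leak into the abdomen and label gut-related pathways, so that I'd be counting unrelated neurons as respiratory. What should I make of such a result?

Your colleague's route is possible, since virus escaping from a thin diaphragm can infect abdominal viscera. But those pathways lead mainly through the vagus to the medulla, and through sympathetic ganglia to the thoracolumbar cord. Reaching C3–C5 interneurons takes further synaptic steps, whereas phrenic premotor cells are just one synapse beyond the motor neurons. To explain your result, gut-related cells would have to form a substantial share of the cervical label and also respond to stimulation. That is unlikely at 64–66 h with clear phrenic pool labelling. Heavy labelling in the dorsal motor nucleus of the vagus would flag leakage, though it would not itself show that your cervical counts were contaminated.

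PRV infection can also induce c-Fos, but your shams share that background. With matched infection times and similar total GFP counts, it would not produce a threefold difference.

I would take the result as good evidence that stimulation activates cervical interneurons synaptically connected to the phrenic motor system. Report double-labelled cells as a fraction of GFP-positive interneurons too, and call them phrenic-connected, since the labelling does not establish that every connection is monosynaptic or that these cells drive a breathing response.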